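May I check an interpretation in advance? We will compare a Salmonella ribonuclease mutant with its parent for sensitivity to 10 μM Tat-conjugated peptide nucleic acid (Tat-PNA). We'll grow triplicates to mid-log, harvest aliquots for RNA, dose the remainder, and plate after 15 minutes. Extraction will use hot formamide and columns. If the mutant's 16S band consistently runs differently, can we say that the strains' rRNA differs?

A moved band in a drug experiment makes me ask whether the drug changed how the sample responded to extraction, because that can imitate a change inside the cell. Salmonella exposed to intact Tat-PNA does give shifted 23S and 16S bands with hot formamide and columns, though not with lysozyme and the same columns. Whatever the unexplained mechanism is, it requires the conjugate to have met the cells being extracted.

Yours are harvested before dosing. Only the cells destined for plates ever encounter Tat-PNA, so it cannot account for anything on your gel.

You can therefore read a reproducible difference at equal loading as a difference between the strains' rRNA, although that alone wouldn't explain any change in sensitivity. Keep your hot formamide extraction and run the two strains side by side.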